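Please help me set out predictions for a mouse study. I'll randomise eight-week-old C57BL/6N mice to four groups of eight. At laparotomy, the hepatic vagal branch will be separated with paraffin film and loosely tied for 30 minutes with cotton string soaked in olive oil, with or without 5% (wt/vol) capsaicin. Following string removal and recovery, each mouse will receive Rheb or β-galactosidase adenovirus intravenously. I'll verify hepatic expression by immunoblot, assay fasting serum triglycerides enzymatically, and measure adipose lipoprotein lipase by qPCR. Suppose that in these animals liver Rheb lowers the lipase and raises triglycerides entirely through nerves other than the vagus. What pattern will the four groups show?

The obvious prediction is that Rheb will work equally well with or without capsaicin. Local capsaicin disables sensitive afferent fibres in the hepatic vagal branch, and under your assumption those fibres carry none of the signal.

What could undo this is capsaicin reaching splanchnic sensory fibres. If those carry the signal, damaging them would blunt the response and make it look vagal. However, enough drug would have to escape to disable a substantial share of a pathway running separately, along the hepatic vessels and through the coeliac region. Although 5% is concentrated, it is held in oil on a string, applied to a nerve isolated by paraffin film, and removed after 30 minutes. Widespread sensory denervation generally takes large systemic doses, and trace escape from this arrangement is unlikely to approach that.

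The straightforward prediction therefore holds. The vehicle plus β-galactosidase group will set the baseline for triglycerides and adipose lipoprotein lipase mRNA, and the capsaicin plus β-galactosidase group should look much the same. The vehicle plus Rheb group will have lower lipase mRNA and higher fasting triglycerides, and the capsaicin plus Rheb group will show both changes to about the same extent. Immunoblots should show similar overexpression in the two Rheb groups. In a two-way analysis, expect a main effect of Rheb, with no appreciable capsaicin effect or interaction.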